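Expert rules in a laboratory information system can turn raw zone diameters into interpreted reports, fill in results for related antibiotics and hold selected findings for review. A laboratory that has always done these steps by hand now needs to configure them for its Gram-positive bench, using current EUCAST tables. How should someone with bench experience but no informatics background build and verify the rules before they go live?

Write the rules in plain language first, then build them with your system's administrator in a test environment.

1. List each rule's organism, trigger, action, exceptions and EUCAST version.
2. Enter breakpoints first, then inferred results, then holds. Start with cefoxitin, norfloxacin and pneumococcal oxacillin screens, plus inducible clindamycin resistance.
3. Hold unusual findings, such as linezolid resistance, and results in areas of technical uncertainty. S. pettenkoferi's naturally large norfloxacin zones can hide resistance, so hold levofloxacin for an MIC when they pass below roughly 30 mm (an unvalidated trigger to check against local MICs).
4. Test dummy isolates at each breakpoint and 1 mm either side, including missing results, corrected species and conflicting rules. Check where rules shouldn't fire too.
5. Run alongside manual interpretation for two to four weeks, checking the report clinicians see and resolving every discrepancy.

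Get independent sign-off, keep manual reporting as a fallback, and rerun your saved cases after every EUCAST or software update.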